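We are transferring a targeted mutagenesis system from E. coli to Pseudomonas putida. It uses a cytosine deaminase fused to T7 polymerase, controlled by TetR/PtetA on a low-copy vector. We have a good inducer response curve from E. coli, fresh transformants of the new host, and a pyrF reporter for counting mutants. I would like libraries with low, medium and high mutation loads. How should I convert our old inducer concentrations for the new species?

Mutations build up whenever the fusion is present, so inducer sets the load only if the promoter is off without it. You might expect your old curve with extra leak, but a cassette that is tight in E. coli can be almost completely on in P. putida, even on a low-copy vector. For the unadapted cassette on pSEVA221 in an EM42-derived strain, expect about 1-fold induction. Your three doses could produce three equivalent libraries.

The evidence is slim and the cause unknown. Other Tet designs, including some called TetR/PtetA, respond in this species to degrees that vary widely between labs. Test yours first.

1. Clone GFP into precisely the cassette and backbone that carry your fusion.
2. In both species, compare no inducer with full inducer by cytometry at zero, one and two hours. Add empty-vector cells to define background.
3. Take medians and calculate (induced − empty)/(uninduced − empty). If the peaks separate, titrate afresh in P. putida. If both are bright and overlap, giving about one, skip titration.
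4. If expression is constitutive, assume your transformants have been mutating since they received the plasmid. That suits continuous evolution, but timed work needs a changed or retuned regulator.
5. Set the load through deaminase and repair instead. Per clone selected for loss of function, expect around one mutation from lamprey deaminase with uracil-DNA glycosylase, dozens without it, and around one from rat deaminase without it. Library averages will differ. The inhibitor UGI mimics glycosylase deletion, but test any switch controlling it by mutant yield with and without its inducer.
6. Calibrate by dividing dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in every repair background, and use rifampicin resistance as a rough off-target check.
7. Sequence the target and beyond its terminator to see the actual load and how far it spreads.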